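A microbiologist would naturally assume that a replacement transporter which keeps bacteria alive is working well. But variants selected to move polysaccharide building blocks across a membrane can rescue growth while yielding less than half the normal polymer, and often fail under native pathway expression. Possibly they just scrape over an easy threshold for survival.

The difficulty is a general one: once a test has been satisfied, it cannot say how much capacity was left over.

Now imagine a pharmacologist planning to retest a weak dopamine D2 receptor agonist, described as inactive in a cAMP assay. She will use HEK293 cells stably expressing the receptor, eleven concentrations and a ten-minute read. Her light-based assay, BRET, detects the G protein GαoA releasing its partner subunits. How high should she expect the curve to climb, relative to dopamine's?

Her drug resembles the feeble transporter, and filling the sensor's range resembles staying alive. Each receptor can activate many G proteins, and the cells may have far more receptors than the signal requires. A cautious guess of 60% could therefore fall well short, and the real curve could be mistaken for evidence of a powerful agonist.

For this particular pairing of receptor and G protein, she should predict 95–100%. That doesn't hold in every laboratory, so she should include aripiprazole, a known weak agonist, and test up to about 10 µM. If it ties with dopamine, efficacy must be judged from something less amplified, such as arrestin recruitment. To claim that the drug favours one pathway, she should compare transduction coefficients, which combine efficacy and affinity, after normalising each to dopamine's.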